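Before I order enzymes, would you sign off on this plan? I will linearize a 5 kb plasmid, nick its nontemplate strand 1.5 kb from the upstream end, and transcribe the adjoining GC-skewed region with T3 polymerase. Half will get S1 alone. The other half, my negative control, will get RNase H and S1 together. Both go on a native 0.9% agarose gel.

Calling that second tube negative supposes that a severed strand will lie back down when the RNA leaves. But pairing is a competition, and bases on a dangling strand have close neighbours to pair with. If they do, the site they came from stays vacant.

For you, that site is the template just past the nick. While RNA occupies it, S1 has difficulty breaking the molecule. Your control removes this protection, so it is likely to be the most heavily cut lane, and you could easily blame contaminated RNase H.

Revise the prediction and add some lanes. When an R-loop starts at a nontemplate nick, the flap often folds on itself, with hairpins the likely explanation, and RNase H leaves a gap of about 100–200 nucleotides. Expect S1 alone mainly to remove the slow R-loop smear. Both enzymes together should give a crisp 1.5 kb fragment ending at the nick and a downstream smear at 3.3–3.4 kb, beneath plenty of full-length DNA.

Set S1 low enough to spare nearly all nicked, untranscribed DNA. Add no-enzyme and RNase H-only lanes, and repeat the set on unnicked and untranscribed samples, which are your real negatives for breakage. Use disappearance of the S9.6 supershift to show that RNase H worked.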